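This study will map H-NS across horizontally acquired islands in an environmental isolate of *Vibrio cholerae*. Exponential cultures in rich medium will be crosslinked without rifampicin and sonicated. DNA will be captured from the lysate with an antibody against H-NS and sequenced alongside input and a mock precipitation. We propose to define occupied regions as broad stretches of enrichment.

**Direction of calling.** Enrichment alone can be an inadequate criterion when occupancy is inferred from recovery at a phenol-chloroform interphase, as in IPOD-HR. With that assay, some silent, AT-rich regions at H-NS sites are depleted in at least one *V. cholerae* strain, so domains of both signs are needed. Here an antibody selects the DNA and no interphase is collected. H-NS binding is therefore read as enrichment, and conventional positive calling applies.

**Processing.** We will align reads to the isolate's assembly, flag repeats and poorly covered intervals, and normalise for sequencing depth. Broad peaks will be called against input in each replicate, because H-NS spreads along DNA. Peaks that are similarly enriched in the mock sample will be excluded. Stretches below the baseline will be treated as showing no detectable H-NS enrichment.

**Reporting.** For each island, we will give the fraction of its length covered by peaks and its mean enrichment. Positive peaks supported across replicates will form the final binding map.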